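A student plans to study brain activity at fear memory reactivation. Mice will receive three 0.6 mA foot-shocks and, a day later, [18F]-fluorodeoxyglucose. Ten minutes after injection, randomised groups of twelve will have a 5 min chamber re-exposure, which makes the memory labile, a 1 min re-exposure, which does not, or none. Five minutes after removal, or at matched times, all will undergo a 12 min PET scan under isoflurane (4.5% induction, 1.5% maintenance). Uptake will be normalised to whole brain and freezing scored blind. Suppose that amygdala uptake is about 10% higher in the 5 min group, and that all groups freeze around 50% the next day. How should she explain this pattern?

Although every group receives isoflurane, its effect need not cancel, because only the 5 min group has a labile memory. Meaningful disruption would, however, lower that group's freezing the next day. All groups freeze around 50%, leaving ample room to see a fall, so substantial amnesia is unlikely. Anaesthesia also begins after much of the tracer has been trapped, and with matched injection-to-scan intervals it should not create a selective amygdala increase.

The groups also differ in time spent recalling and expressing fear. Fluorodeoxyglucose accumulates over minutes, so five minutes of activity can register more strongly than one, even at equal intensity. Whole-brain normalisation does not remove this regional effect, which could supply much of the 10% and limits how specifically it can be labelled.

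She should report that the longer, destabilising re-exposure increased relative amygdala glucose uptake, and that the memory was subsequently retained. Equal freezing is expected, because a labile memory normally reconsolidates unless something interferes, so the imaging and behaviour agree. Attributing the uptake to destabilisation itself would need a further comparison with equal exposure time and destabilisation blocked.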